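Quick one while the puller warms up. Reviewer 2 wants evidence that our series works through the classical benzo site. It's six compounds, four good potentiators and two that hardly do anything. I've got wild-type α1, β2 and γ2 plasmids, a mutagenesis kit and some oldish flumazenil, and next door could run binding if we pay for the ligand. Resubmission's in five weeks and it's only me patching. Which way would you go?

I'd do flumazenil block now and make α1 H101R in parallel (rat numbering, H102R in human). Together they give independent pharmacological and mutational evidence, and should fit five weeks if you concentrate on the four potentiators.

1. Order the primers today, along with fresh flumazenil, which is cheap compared with an ambiguous result. Allow two weeks for mutagenesis, prep and sequencing of the whole insert.

2. Meanwhile, patch wild-type α1β2γ2 at GABA EC10 to EC20. In each cell, apply GABA alone, then with compound, then with compound plus 1 to 10 µM flumazenil, and wash. Use a submaximal compound concentration and aim for five or six cells each. Include diazepam as the positive control and flumazenil with GABA alone, keeping DMSO matched.

3. In weeks three and four, run a GABA curve on the mutant and test the four at its own EC10 to EC20. Diazepam potentiation should disappear. Missing γ2 would look the same, so transfect it in excess, around 1:1:5, and confirm that 10 µM zinc barely inhibits.

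4. Before calling the weak pair inactive, run curves (1 to 3000 nM) on wild type with and without 3 µM flumazenil. Potentiation at the site may be cancelled by inhibition elsewhere, especially with a 4′ halogen on the pendant phenyl. Look for a concentration-dependent fall below time-matched GABA plus flumazenil controls. If both curves are flat and there's rig time, test them against about 100 nM diazepam. Reduced potentiation would then suggest that they occupy the site with little efficacy. Keep week five for repeats and writing.

Flumazenil block plus loss of potentiation in the mutant should satisfy the reviewer. If a compound is blocked but still works on the mutant, it may still use the site, since some ligands, such as bretazenil, potentiate receptors with arginine there. If it survives both tests, try α1β2 alone, where retained potentiation points to another site.

I'd pay for tritiated flumazenil displacement next door if the reviewer explicitly asks for binding, the mutant isn't ready by the end of week two, or your conclusions depend on why the weak pair are weak. It gives affinities for all six without using your rig, though it doesn't show that binding causes the potentiation. Ask about ligand delivery time now.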